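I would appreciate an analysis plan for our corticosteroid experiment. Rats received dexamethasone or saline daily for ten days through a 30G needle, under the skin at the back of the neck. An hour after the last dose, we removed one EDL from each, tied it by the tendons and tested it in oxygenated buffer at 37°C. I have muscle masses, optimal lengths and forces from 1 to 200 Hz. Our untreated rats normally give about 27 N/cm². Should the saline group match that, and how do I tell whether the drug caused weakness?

Yes, the saline group should be near your usual value. Injection itself lowers force when a needle is run lengthwise through a small muscle shortly before testing. Your doses went under the skin of the neck, so no needle entered the EDL. The ordinary comparison applies, without any allowance for puncture.

1. Check the recordings. Confirm that stimulation was supramaximal, that muscles were at optimal length, and that equilibration and rest periods matched between groups. Apply your normal exclusion rules without looking at treatment labels.

2. Subtract resting tension from each peak to obtain active force. Take the plateau of the force–frequency curve as maximal force.

3. Calculate fiber length by multiplying optimal muscle length by your established ratio, which is about 0.4 for rat EDL. Use the same ratio as in your earlier work.

4. Calculate cross-sectional area in cm² as mass in grams divided by the product of fiber length in centimeters and density, 1.06 g/cm³. Divide maximal force in newtons by this area to obtain specific force.

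5. Compare the saline mean with 27 N/cm², allowing for your normal scatter. If it is substantially lower, look into dissection, oxygenation, stimulation and calibration before interpreting the drug results.

6. Estimate the difference between dexamethasone and saline with a 95% confidence interval, for example by Welch's method. Each rat contributes one observation. For the full frequency curves, use an analysis that accounts for repeated measurements on each muscle.

7. Report mass, absolute force and specific force together. Lower mass and absolute force with preserved specific force point to smaller muscles that work normally for their size. Lower specific force indicates weakness beyond the loss of size.

Provided that allocation was random and the controls behave normally, you can attribute a clear deficit relative to saline to the drug treatment.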